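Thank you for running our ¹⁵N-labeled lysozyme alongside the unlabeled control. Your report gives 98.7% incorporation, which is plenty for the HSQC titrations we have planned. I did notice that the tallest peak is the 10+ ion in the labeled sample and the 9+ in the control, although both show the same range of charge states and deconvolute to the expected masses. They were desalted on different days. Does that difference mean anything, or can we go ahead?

You can go ahead. A shift of one charge in the tallest peak is ordinary electrospray variation, and 98.7% incorporation is excellent for HSQC titrations.

The relative heights of the charge states depend on the amount of acid, organic solvent and residual salt in the sample, as well as protein concentration and spray conditions. Desalting on different days is quite enough to change those slightly, and when the 9+ and 10+ ions are of similar height, it takes very little to swap their order. The ¹⁵N itself has no meaningful effect on charging, and the incorporation figure comes from the mass, so it does not depend on which ion is tallest.

A real structural difference, such as reduced disulfides, would typically move the whole distribution toward considerably higher charge. Your samples cover the same range and give the expected masses, so there is no reason to spend more material on a repeat. Your first HSQC will be a much better check of folding anyway. For hen lysozyme, expect roughly 125 well-dispersed backbone peaks, plus the tryptophan and side-chain amide signals.

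For the titrations, 0.1 to 0.2 mM protein with 5 to 10% D₂O is a comfortable starting point. Put the protein and ligand in the same buffer and check the pH of the ligand stock, since small pH changes move lysozyme peaks and can look like binding. If the ligand needs DMSO, keep its concentration constant or record a matching solvent control. Leave out DTT and TCEP, because lysozyme needs its disulfides.

A useful first series is 0, 0.25, 0.5, 1, 2, 4 and 8 equivalents of ligand, going higher if the peaks are still moving, as they often will be with weakly binding sugars. If you can, prepare two samples at the same protein concentration, one without ligand and one at the highest ligand concentration, and mix them to make the intermediate points. That keeps the protein concentration constant throughout.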